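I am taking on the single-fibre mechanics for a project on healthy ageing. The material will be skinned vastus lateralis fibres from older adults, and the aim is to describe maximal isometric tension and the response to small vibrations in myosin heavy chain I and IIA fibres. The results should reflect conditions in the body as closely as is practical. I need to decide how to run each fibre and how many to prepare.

What matters most is choosing 37°C and adopting the full protocol that goes with it: fixed ends, a first activation at 15°C and tiny length changes. Run like that, human I and IIA fibres hold up for roughly three minutes of maximal isometric activation. Keeping everything cold to spare the fast fibres would needlessly cost me the physiological temperature.

My activating solution needs 20 mM BES, 5 mM EGTA, 5 mM ATP, 5 mM phosphate, 15 mM creatine phosphate, creatine kinase, 1 mM dithiothreitol and 1 mM free magnesium. I will make it to pCa 4.5, pH 7.0 and ionic strength 175 mEq.

I will fix each fibre with glutaraldehyde at two spots 1–2 mm apart, put the clips on those spots and bring the sarcomeres to 2.65 µm. At 15°C, it gets 30 seconds of pre-activation in 0.5 mM EGTA at pCa 8, followed by activation, relaxation and a length reset. Then I take 1–2 minutes to reach 37°C, re-zero force, pre-activate and activate once more.

Once I have the plateau tension, I can run up to four sweeps of about 40 seconds, covering 3–200 Hz at 0.05% of fibre length. I will read tension before and after each. A fibre is out if it drops more than 10% from its starting tension in that solution or its curves fit poorly. SDS-PAGE will give me the types afterwards.

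The firm ends and small movements may work by limiting mechanical damage, and the cool contraction is there on the strength of bench experience. The short heating, the solution or good handling could count for more, so I will leave nothing out.

I expect about 95% of fibres to be usable. I will schedule the work at 37°C and prepare about 22 fibres for every 20 I need.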